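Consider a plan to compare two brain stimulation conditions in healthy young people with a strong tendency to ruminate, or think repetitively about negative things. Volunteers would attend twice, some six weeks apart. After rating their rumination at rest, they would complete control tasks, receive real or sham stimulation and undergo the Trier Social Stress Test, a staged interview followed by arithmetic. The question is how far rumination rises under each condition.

Assign the conditions to separate groups and stress each person once. In such volunteers, repeating this procedure shrinks the proportion who exceed their initial resting score by more than measurement error from about two fifths to nearly zero, although they still feel stressed.

Retain the resting measurement and take another just before the interview. A low final score may reflect a decline that came before the stressor, so it cannot demonstrate a reversed response. Where two exposures are unavoidable, examine each visit against both baselines before deciding that rumination was not induced.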